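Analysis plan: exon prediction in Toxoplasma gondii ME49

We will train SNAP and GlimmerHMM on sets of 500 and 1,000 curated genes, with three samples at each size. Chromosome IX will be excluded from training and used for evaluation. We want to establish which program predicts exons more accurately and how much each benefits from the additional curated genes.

Training genes will be exported with 250 flanking bases per side for SNAP and 1,000 for GlimmerHMM. Within each sample, both programs will receive the same genes.

A common length would bias the comparison. At these training sizes, 1,000-base flanks depress SNAP's exon sensitivity and specificity by up to about ten points, enough to offset a quadrupling of the training set, whereas our design only doubles it. A common 250 bases would leave GlimmerHMM's exon scores largely intact but remove about five points of its per-nucleotide accuracy at 1,000 genes.

Before training, we will verify coordinates and repair any rejected records. The primary outcomes will be the fraction of reference exons recovered and the fraction of predicted exons that are correct. Both will be calculated within curated genes on chromosome IX, with agreement required at both boundaries. Whole-gene accuracy will be secondary because it can mask SNAP's exon losses.

We will rank the programs on their exon scores at their respective flank lengths and report the spread across samples.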